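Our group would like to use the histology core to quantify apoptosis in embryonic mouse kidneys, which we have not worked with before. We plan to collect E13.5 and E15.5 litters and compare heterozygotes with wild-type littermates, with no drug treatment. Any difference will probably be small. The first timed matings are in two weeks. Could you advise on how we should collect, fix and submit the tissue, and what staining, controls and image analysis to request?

I'd request cleaved caspase-3 immunofluorescence on paraffin sections, with systematic sampling because normal apoptosis is sparse and patchy. Book a wild-type pilot now to settle staining and estimate variability.

Count noon on the plug day as E0.5. Dissect in cold PBS, saving tail for genotype and sex, and record limb stage. Fix in fresh 4% PFA at 4°C, about four hours at E13.5 and overnight at E15.5, keeping times identical within each age. Wash, transfer to 70% ethanol and submit in coded tubes. Embedding in HistoGel first keeps these tiny kidneys oriented and stops them getting lost.

Ask for 5 µm serial sections, staining about eight evenly spaced levels from a random start. Use citrate retrieval and a far-red secondary, since embryonic blood autofluoresces, with DAPI, Six2 for nephron progenitors and pan-cytokeratin for ureteric epithelium. Each batch should include both genotypes, a no-primary control and E13.5 limb, whose interdigital tissue is a natural positive. TUNEL on adjacent sections is useful confirmation.

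Request whole-section scans and blinded QuPath counts of the percentage of positive cells per compartment, plus kidney size. Treat the embryo as the replicate and include litter in the model. Plan provisionally on eight to ten embryos per genotype per age from at least four litters, then adjust from the pilot.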